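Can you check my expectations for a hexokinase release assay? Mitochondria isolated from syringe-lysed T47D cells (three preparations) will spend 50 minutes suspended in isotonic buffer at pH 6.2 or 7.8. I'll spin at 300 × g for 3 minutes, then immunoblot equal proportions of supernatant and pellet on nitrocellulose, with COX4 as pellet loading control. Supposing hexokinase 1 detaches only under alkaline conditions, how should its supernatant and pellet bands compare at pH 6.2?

Hexokinase 1 begins on the outer mitochondrial membrane and, under the stated supposition, remains there throughout the 50 minutes at pH 6.2. Its position on the blot then depends on where the mitochondria go during centrifugation.

A spin of 300 × g for 3 minutes collects intact cells, nuclei and large debris. Isolated mitochondria normally require roughly 7,000 to 12,000 × g for 10 minutes, around a hundred times the product of force and time. Most will therefore stay suspended and be drawn off with the supernatant, carrying their hexokinase. Sample buffer then dissolves them, and the blot cannot distinguish enzyme that was bound from enzyme that was released.

Mild acidity could encourage mitochondria to clump and sediment more readily. However, most of the preparation would have to form aggregates approaching the size of cells to rescue this spin, which is unlikely. Partial clumping would instead add a pH-dependent difference in recovery that could be mistaken for a difference in binding. Probing COX4 only in the pellet could conceal the main problem, since similar faint bands would suggest even loading while most of the COX4 remained in the unexamined supernatant.

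At pH 6.2, the protocol as written should therefore give a strong hexokinase 1 band in the supernatant and a weak one in the pellet, despite no detachment. The pH 7.8 sample will look broadly similar. The separation should be changed to about 10,000 × g for 10 minutes at 4 °C, with COX4 probed in both fractions to confirm that the supernatant is free of mitochondria. With that change, hexokinase 1 should lie mainly in the pellet at pH 6.2 and shift into the supernatant at pH 7.8.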